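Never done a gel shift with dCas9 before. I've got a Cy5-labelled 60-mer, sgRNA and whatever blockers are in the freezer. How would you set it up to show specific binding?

Titrate guide-loaded dCas9 against fixed probe, using heparin to suppress nonspecific binding. Your 60-mer must be double-stranded, with an NGG PAM beside the target.

1. Preincubate dCas9 with 1.5-fold excess sgRNA for 10 minutes at room temperature in 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM magnesium chloride, 1 mM DTT and 5% glycerol.
2. Mix 0 to 200 nM complex with 5 nM probe and 20 µg/mL heparin for 30 minutes at 37 °C. Poly(dI-dC) also works, but avoid sheared sperm DNA, denatured or not, unless you titrate it first, since it can trap dCas9 and weaken the specific shift.
3. Run a cold 6% native gel in 0.5× TBE, omitting blue dyes, which interfere with Cy5 imaging.

Include no-guide and unrelated-guide lanes. A specific shift disappears with 100-fold unlabelled target but survives unrelated duplex. Premix competitors with the probe, because dCas9 barely dissociates.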